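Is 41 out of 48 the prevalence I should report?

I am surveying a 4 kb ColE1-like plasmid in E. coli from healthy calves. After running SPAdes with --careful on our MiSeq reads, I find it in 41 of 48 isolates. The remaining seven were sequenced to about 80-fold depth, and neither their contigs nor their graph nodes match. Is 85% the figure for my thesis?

Best answer: It is a minimum until you check those seven read sets. Even at 80-fold depth, SPAdes can lose a recoverable plasmid without leaving a single node. The contigs come from that same graph, so their agreement proves little.

Map each isolate's reads to a reference combining its contigs and the plasmid. Count it as positive if coverage is almost complete and depth, relative to the chromosome, resembles your confirmed carriers. Also try plasmidSPAdes, though its misses are inconclusive. Report those lacking plasmid-specific coverage as "not detected in the reads".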